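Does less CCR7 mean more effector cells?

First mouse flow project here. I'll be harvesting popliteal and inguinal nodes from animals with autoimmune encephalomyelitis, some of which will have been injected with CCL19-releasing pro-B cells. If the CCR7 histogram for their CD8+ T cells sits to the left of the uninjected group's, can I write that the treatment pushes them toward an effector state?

Reading CCR7-low as effector is common, but here it mistakes hidden receptor for missing receptor. In inflamed mouse nodes with added CCL19, the bound chemokine blocks staining, and a quick acid rinse mostly closes the gap. Labs report differing results, so check with split samples. Rinse one aliquot in 0.2 M acetic acid plus NaCl (try 15–60 seconds on ice) and its twin in neutral buffer, then neutralize and stain both. Expect the histogram to move back only with acid. If it does, show both, call it masking and drop the effector claim.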